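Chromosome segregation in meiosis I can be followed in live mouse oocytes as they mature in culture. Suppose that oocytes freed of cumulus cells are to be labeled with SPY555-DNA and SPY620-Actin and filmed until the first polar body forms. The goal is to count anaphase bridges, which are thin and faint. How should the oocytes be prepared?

In mouse zygotes, this dye pair reportedly labels much more strongly after acid Tyrode's removes the zona pellucida. Intact oocytes might also give up signal, but that needs testing. Strip about 10 briefly, rinse promptly, and stain them beside 10 intact oocytes from the same collection. Compare each channel above background at the same meiotic stage, using one unsaturated exposure chosen on the brighter group, and follow polar body extrusion. If stripped oocytes are clearly brighter and mature equally well, remove the zona and set exposures on them. Otherwise, film them intact.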